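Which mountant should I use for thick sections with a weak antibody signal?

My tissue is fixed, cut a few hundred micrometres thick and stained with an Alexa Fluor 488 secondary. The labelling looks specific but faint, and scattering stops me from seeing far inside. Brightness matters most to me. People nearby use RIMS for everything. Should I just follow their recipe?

RIMS is adequate for bright labels, but it is a poor first choice for yours. Its main ingredient, Histodenz, is iohexol, an iodinated contrast agent that suppresses the fluorescence of xanthenes like Alexa Fluor 488. Higher concentrations cost more signal, so use less and let other solutes supply the refractive index.

OPTIClear does this with 32% iohexol in place of 80-88%. Stir 3.2 g into a little water with 2.05 mL 2,2'-thiodiethanol (TDE) and 2.0 g N-methylglucamine. Add HCl to pH 7-8, then water to 10 mL. Gently agitate washed sections in at least threefold their volume for around six hours at 37 °C. Image straight away in that solution and keep them in PBS afterwards.

Expect a smaller penalty, though not zero. Its size needs measuring in your own sample, so photograph one surface feature before and after immersion at fixed settings, subtract the backgrounds, and divide after by before. Confirm that you can see deep enough, too. If you move to thin, delipidated slices, iodine-free 47% TDE is also worth trying.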